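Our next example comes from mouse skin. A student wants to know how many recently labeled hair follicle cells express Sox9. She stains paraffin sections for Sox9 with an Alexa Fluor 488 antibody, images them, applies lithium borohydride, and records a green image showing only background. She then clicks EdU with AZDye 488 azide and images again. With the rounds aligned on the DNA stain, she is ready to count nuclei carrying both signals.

Can she trust two nuclear signals collected through the same filter? Recall when that goes wrong. In mouse paraffin sections, EdU clicked with AZDye 488 remains bright after repeated borohydride treatments, even though similar dyes on antibodies fade. A green marker photographed after the click therefore inherits the EdU signal, and labeled nuclei look falsely double positive.

Now look at her order of work. When she photographed Sox9, the EdU had no dye attached, so it contributed nothing to that picture. The dye she needed to remove was on an antibody, and her intervening image shows that it went. Nor does borohydride given beforehand noticeably harm the click. Each green image reports what she intended it to report.

So she should count in the ordinary way. She outlines nuclei on the DNA stain, sets each threshold from her usual negative controls, and divides the number positive for both Sox9 and EdU by the total positive for EdU. She reports that fraction for each mouse. There is no reason to restain or correct anything.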